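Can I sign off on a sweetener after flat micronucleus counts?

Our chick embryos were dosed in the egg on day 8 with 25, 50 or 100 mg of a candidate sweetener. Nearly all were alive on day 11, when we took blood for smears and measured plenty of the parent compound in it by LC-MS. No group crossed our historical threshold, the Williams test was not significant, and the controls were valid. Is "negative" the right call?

Yes, it is. A day-8 result deserves suspicion when embryo deaths restrict dosing to less than about 1 mg/egg, because that may be too little to reveal a genotoxin. That is when you would try higher doses, given once on day 9.

Your embryos survived the full 100 mg/egg ceiling, so treating later could not buy you a higher dose. A substance that produces neither toxicity nor micronuclei does need analytical proof of exposure, and your blood measurements supply it. Include them and report the negative.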